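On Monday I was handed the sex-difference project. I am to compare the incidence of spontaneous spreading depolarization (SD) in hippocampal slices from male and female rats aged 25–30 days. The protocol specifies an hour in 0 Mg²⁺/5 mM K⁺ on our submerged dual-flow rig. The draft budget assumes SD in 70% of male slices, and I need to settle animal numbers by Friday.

Where did that 70% come from? It would be plausible for mice on this rig, where I would expect around 80%, or 20% without the lower stream. For submerged rat slices I should expect close to zero, and neither young animals nor dual flow will rescue that. I could spend the whole budget comparing two empty columns.

So I need to ask which part of the question is fixed. If it is spontaneous SD, I will request mice or borrow a true interface chamber for the rats. If it is rats on this rig, I will rewrite the primary outcome as seizure-like events and just note any SD.

For that version, I will calculate numbers from a 75% baseline, repeat the calculation at 50% and 90%, and allow for slices sharing an animal. Those figures have a thin basis and apply to males, so I want a pilot in both sexes, with hour-long CA3 recordings. A few mouse slices will show whether our equipment detects SD when it happens.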